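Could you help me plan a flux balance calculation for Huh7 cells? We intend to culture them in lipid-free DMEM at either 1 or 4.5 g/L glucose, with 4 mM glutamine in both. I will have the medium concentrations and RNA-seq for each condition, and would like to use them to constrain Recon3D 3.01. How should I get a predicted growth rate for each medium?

The most important job is to repair the model's lipid synthesis before you load the RNA-seq. As distributed, it grows by drawing triglyceride from a sink, although your media contain none. With sinks and demands closed, it makes no biomass at either glucose level. Its biomass lipids need the generic acyl groups Rtotal, Rtotal2 and Rtotal3, and it cannot make these from real acyl-CoAs, so lysophosphatidic acid synthesis is blocked. Supplying the missing route restores growth without lipid.

Work in this order.

1. Close the sinks and demands. Close all uptake too, except for oxygen and the ingredients of your DMEM.

2. Add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The equal shares are assumed, so the resulting lipid fluxes are of unknown accuracy.

3. Add reversible conversions among the Rtotal, Rtotal2 and Rtotal3 forms, making them a single pool.

4. Test that each of the four donors can be produced, including the particular octadecadienoyl isomer you selected. One blocked donor stops the entire reaction.

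5. Confirm positive biomass in both media. Then temporarily shut all uptake and confirm that the model produces neither ATP nor carbon.

6. Restore the media and only now apply expression limits. If growth disappears, look at SPTLC3, because a zero for that gene blocks SERPT and abolishes growth even in the repaired model.

When you compare the conditions, expect uptake limits derived only from concentrations to give roughly double the growth in high glucose. Real Huh7 cells grow about equally well in the two. Report both predictions from the repaired model, and treat a twofold gap under those limits as a feature of the calculation, planning your cultures for similar growth in both media.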